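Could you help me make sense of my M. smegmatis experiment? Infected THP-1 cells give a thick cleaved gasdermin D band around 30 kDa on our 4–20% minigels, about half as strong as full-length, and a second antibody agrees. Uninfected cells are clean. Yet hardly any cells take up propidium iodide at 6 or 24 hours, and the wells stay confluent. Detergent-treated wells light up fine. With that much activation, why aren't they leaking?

I suspect that band overstates activation. Mycobacteria-infected THP-1 cells can give two fragments at 30–32 kDa, with only one, usually the upper, matching the pore-forming fragment. A gradient minigel can merge them, and both antibodies can recognize both. In order, I'd check for:

1. A second cleavage product. Run 20 µg lysate on a long 12% gel beside an LPS/nigericin control, expose briefly, and probe with an Asp275 cleavage-specific antibody. Quantify only the band aligned with the control. The other's activity is unknown.
2. Cleavage after lysis. Harvest directly into hot SDS buffer and see whether the band disappears.
3. Bacterial cross-reactivity. Include bacteria alone and, ideally, infected GSDMD knockout cells.
4. Genuine fragment with blocked or repaired pores, since even the right band only shows cleavage. Look for oligomers on a nonreducing gel, and image with PI present throughout to catch transient leaks.

Test PI uptake in the nigericin wells too, since detergent doesn't show that your cells can pyroptose.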